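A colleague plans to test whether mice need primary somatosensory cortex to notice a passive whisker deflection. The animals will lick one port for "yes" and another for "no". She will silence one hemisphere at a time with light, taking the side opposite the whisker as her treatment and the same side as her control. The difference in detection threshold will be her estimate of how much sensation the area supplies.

The control needs testing first. In this task, contralateral silencing biases mice toward "no", while ipsilateral silencing biases them toward "yes", even when the whisker is still. Her subtraction would add these shifts together and overstate the deficit. Labs differ in their results, so she should check for the pattern in her own animals.

She should compare each side with its own interleaved laser-off trials, including zero and near-threshold amplitudes. Recordings should confirm suppression, and a control with visible light blocked from the brain should accompany them. If ipsilateral silencing moves the reports, she should silence both sides at matched light per site and see whether the bias largely cancels, as expected.

Threshold mixes bias with sensitivity, so I would also ask for raw response curves, false alarms and d′ = z(hit rate) − z(false-alarm rate). Contralateral silencing lowers d′ near threshold too, so bias does not exclude a sensory role.

I would accept her control only if confirmed suppression leaves "yes" reports and false alarms unchanged, within narrow confidence intervals. Otherwise, it becomes an experimental condition.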